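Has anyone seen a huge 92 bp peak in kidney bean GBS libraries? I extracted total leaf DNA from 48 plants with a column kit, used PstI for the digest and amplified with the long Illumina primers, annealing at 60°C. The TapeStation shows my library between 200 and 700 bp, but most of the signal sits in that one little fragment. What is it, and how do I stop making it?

Your likeliest culprit is bean mitochondrial DNA, which your kit purifies along with everything else. The primers seem to catch on partial matches there, creating a dimer lookalike, so ordering cleaner oligos is unlikely to help. Before extraction, treat the leaf powder with 0.5% Triton X-100 in buffer to break open organelles. Give it 10 minutes at 200 g and keep just the nuclear pellet. Then drop your 60°C step and cycle between 95°C and 72°C. The mechanism isn't proven, so check that the peak recedes in libraries you haven't yet size-selected.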